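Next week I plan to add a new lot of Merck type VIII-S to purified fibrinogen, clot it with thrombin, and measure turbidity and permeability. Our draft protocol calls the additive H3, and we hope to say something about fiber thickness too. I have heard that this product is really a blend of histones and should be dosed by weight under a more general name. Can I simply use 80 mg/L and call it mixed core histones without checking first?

Yes, that is the right default, although a new lot still deserves a gel before you report results. In tryptic LC-MS/MS, H4 and H2 variants make up most of VIII-S and H3 is a lesser component. Whether H3 is as rare as it looks or partly slips past detection as tiny peptides is unsettled, but both readings leave you with a blend. Calling it H3 would exaggerate your H3 dose.

Here is how I would proceed.

1. Change the name in the protocol now, and record the supplier, type and lot.

2. Run this lot on a 15% SDS gel with known quantities of purified core histones. It costs little and tells you whether your bottle fits the default. Add a quantitative H3 immunoblot if the bands crowd together, and use LC-MS/MS if you need their identities confirmed.

3. Try 80 mg/L first, with histone-free controls. Between 50 and 100 mg/L is a usable range in fibrin, but it does not guarantee that both of your readouts will move.

4. Leave out individual molarities unless you measure mass fractions. With those in hand, µM equals the fraction times 80, divided by 15.3 for H3, 11.3 for H4, or roughly 14 for H2A or H2B.

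5. Do not let clot behavior stand in for the gel. This product can make fibers thicker or thinner, and can raise turbidity as strongly as the H1 fraction or far more weakly, for reasons that remain obscure.

6. Measure fiber diameters by electron microscopy. In a purified system clotted with thrombin, such as yours, a cloudier clot can have finer fibers.

7. If H3 itself still interests you, include recombinant or individually purified H3 in parallel, since the blend's activity could come from its other members.

Plan on 80 mg/L of mixed core histones, and keep that description unless your own measurements contradict it.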